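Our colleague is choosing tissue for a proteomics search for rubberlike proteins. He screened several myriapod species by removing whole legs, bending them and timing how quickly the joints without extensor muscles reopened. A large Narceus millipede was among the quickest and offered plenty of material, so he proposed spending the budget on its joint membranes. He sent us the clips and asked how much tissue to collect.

A quick rebound arises when bending either strains an elastic structure or pressurizes enclosed hemolymph. Both can happen off the body, because a strongly narrowed coxa, the leg's basal segment, may keep fluid inside. His screen could therefore have selected a well-sealed leg whose membranes provide little spring.

Before collecting tissue, he should retest each candidate using fresh, relaxed legs in buffered saline and comparable bends. He should film each leg with its coxa, then without it, and finally as a single joint with both adjacent segments cut open at mid-length. A leg that slows to several seconds and whose isolated joint stays folded is probably mainly hydraulic, making it a poor choice.

Where an isolated joint remains fast, he should cut the ventral membrane and preserve the dorsal hinge. If extension disappears, that membrane is worth sampling. Stone centipedes are plausible candidates.

These distinctions rest on little evidence, and dissection can itself weaken a joint. Measuring torque across angles at controlled pressures would confirm the choice before he commits the money.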